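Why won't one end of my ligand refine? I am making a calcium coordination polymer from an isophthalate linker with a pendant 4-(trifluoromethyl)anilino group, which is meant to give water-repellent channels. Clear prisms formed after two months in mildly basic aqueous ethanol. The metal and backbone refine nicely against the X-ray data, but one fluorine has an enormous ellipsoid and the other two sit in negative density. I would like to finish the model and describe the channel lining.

Most people would first split the CF₃ over two positions and tighten the restraints. That can tidy the model even when the atoms are wrong. A CF₃ para to NH can hydrolyse to COOH over weeks in wet ethanol, leaving ten fewer electrons than you are modelling. The evidence comes from a urea carboxylate salt, and promotion by base is unproven, so your linker needs its own check.

Start by refining without the three fluorines. In the difference map, a carboxyl group appears as two maxima roughly 123° apart, coplanar with the central carbon and its ring neighbour, and usually close to the ring plane. CF₃ appears as a torus, or as three maxima roughly 106° apart and 1.33 Å from carbon. Ignore the aryl–carbon distance, which is near 1.49 Å for both.

Next, compare the mother liquor, original ligand and washed, digested prisms by high-resolution negative electrospray. Look for a ligand lighter by 23.998 Da. The prisms need their own spectrum because a framework may select one species from solution. Loss of the fluorine NMR resonance around −60 ppm is useful supporting evidence.

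If you find carboxyl, put in two oxygens and refine them freely. Bonds near 1.21 and 1.31 Å suggest the acid, while a pair near 1.25 Å suggests carboxylate. Seek the proton in the map and along O···O contacts of 2.5–2.7 Å. Hydrolysis releases acid, so recount calcium and any other cations before rewriting the formula.

If fluorine is confirmed, use the restrained split model. Include both ligands only if the digested crystals show both. Either way, finish with featureless residual density, reasonable ellipsoids, charge balance and a matching ligand mass.

Conversion would mean reporting a different material with a polar channel lining. For the intended one, try fresh ligand, dry solvent and faster growth, and test old stocks of related linkers before reuse.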